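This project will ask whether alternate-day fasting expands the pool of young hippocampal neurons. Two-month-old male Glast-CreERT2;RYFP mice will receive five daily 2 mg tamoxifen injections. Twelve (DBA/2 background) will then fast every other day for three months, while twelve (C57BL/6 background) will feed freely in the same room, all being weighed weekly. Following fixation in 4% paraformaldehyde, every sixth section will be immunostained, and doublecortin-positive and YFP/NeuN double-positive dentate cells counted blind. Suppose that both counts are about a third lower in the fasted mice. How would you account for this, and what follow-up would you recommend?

Lower doublecortin counts would indicate fewer immature neurons at the end of the experiment, and lower YFP/NeuN counts would indicate fewer surviving neurons from the labelled lineage. Fasting could produce both by reducing proliferation or survival. However, every fasted mouse is DBA/2 and every control is C57BL/6, so the comparison measures strain and diet together.

Strain would need to account for a difference of about a third, and it readily could. C57BL/6 mice have high adult hippocampal neurogenesis, while DBA/2 mice produce and retain substantially fewer new neurons, with a gap that can be roughly twofold or more. You could therefore get your result if fasting did nothing, or even if it raised neurogenesis from a lower starting level. Sharing a room and counting blind cannot remove this, and statistical adjustment cannot separate two factors that coincide completely.

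The backgrounds might also differ in tamoxifen-induced recombination, changing the YFP count without changing neuron production. That is worth measuring, but it cannot explain the doublecortin decrease, which does not depend on the reporter. Agreement between the two markers supports a real difference in neurogenesis without identifying its cause.

I would regard genetic background as the likeliest explanation and draw no conclusion about the size or direction of a fasting effect. Since the project has not started, change the allocation now by randomising littermates of one background to the two diets after tamoxifen. If both strains matter, include fed and fasted groups in each and compare diets within strain. Measure the fraction of stem cells labelled with YFP as well. If the original experiment had already been run, the most informative follow-up would be concurrent fed and fasted DBA/2 groups, with proliferation and survival assays added only if a difference persisted.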